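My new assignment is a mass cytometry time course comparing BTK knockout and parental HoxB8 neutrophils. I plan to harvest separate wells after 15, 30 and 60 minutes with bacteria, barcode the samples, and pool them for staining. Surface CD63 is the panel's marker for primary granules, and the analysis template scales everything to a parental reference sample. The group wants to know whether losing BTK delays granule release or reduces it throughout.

The standard analysis plots CD63 against that common reference, which mixes up where cells start with how far they move. BTK knockouts carry less surface CD63 at rest, although total CD63 isn't reduced and their fold rise is at least comparable. A lower curve alone therefore won't answer the question.

I need unstimulated wells for both genotypes at every harvest. From untransformed intensities, I'll calculate each genotype's fold rise and absolute gain, since the first can look healthy while the second shrinks.

Barcoding also tells me nothing about what left the cells. Under *Yersinia* YopH, CD63 positivity holds at around half the uninhibited level despite blocked myeloperoxidase (MPO) release, albeit in separate assays that aren't dose-matched. Whether my knockout shows such a split is something I'll have to test. Before pooling, I'll save every well's supernatant for MPO.

After three independent runs, I'll compare the knockout's percentage loss of baseline-subtracted signal in both assays. I'll accept the CD63 kinetics wherever they agree. For time points that clearly disagree, I'll check elastase and describe release from the cargo.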